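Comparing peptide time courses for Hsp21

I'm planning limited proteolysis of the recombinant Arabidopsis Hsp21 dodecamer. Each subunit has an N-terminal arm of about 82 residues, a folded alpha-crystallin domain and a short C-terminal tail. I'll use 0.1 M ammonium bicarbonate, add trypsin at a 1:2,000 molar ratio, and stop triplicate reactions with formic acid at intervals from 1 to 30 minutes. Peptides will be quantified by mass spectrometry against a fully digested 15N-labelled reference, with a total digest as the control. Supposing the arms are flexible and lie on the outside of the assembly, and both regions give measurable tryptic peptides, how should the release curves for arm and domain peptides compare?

Trypsin needs a stretch of roughly ten residues that can adapt to its active site. Exposed, flexible arms offer this continuously, whereas sites in the alpha-crystallin domain generally require local unfolding. An internal peptide also needs two cuts before it appears, which further delays release from a folded region.

If the curves misled despite a sound total digest and 15N reference, the unseen step would be a change in the substrate during digestion. Those controls establish recovery and detector response, but say nothing about assembly. Arms contribute to oligomer contacts, so their removal could loosen the dodecamer and expose new sites. To create a false impression of exposed arms, however, a few initial cuts would have to dismantle many particles and uncover previously buried arms. At one trypsin per 2,000 subunits, or about one per 170 dodecamers if the ratio is per subunit, the earliest samples should mainly reflect cuts in intact or lightly nicked particles. The assembly is also held by domain and C-terminal tail contacts, and released dimers would retain their folded domains. Dissociation could therefore raise late domain release, but is unlikely to erase or reverse the early contrast.

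Differences in intrinsic cleavage rate are a smaller concern. A site flanked by acidic residues can be slow even when exposed, but that should produce individual stragglers without shifting a whole region.

Arm peptides should thus appear first, rising steeply over the early minutes and approaching a plateau sooner, while domain peptides should lag and remain at a much lower fraction of their total-digest values, possibly throughout the 30 minutes. The C-terminal tail may also be released early and should be considered separately. Initial slopes give the cleanest comparison. Such a pattern would support flexible, accessible arms, although it would not show that all twelve are outside at once.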